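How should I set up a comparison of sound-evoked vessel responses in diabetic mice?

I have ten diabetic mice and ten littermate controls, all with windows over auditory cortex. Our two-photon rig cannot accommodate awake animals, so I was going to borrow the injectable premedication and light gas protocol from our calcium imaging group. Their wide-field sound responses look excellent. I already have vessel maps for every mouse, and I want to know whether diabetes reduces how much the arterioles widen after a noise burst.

Best answer: Check whether that premedication is chlorprothixene, and if so, leave it out. It can nearly abolish evoked arteriolar dilation while wide-field calcium responses look almost normal. If your controls barely dilate, a diabetic deficit has no room to show, and longer sounds will not rescue it.

Use about 1% isoflurane alone. People avoid it because it dilates vessels, but at this dose resting dilation is minimal, and the evoked response is delayed but preserved or enlarged. Blunting is reported above roughly 1.5%.

1. Induce briefly, hold both groups at the same 1%, and wait for resting diameter to stabilise.
2. Find the responsive cortex and separate arteries from veins, for example with dual-wavelength intrinsic imaging.
3. Match vessel size and depth between groups. Isoflurane delays arteries wider than 50 µm most, and deeper segments tend to respond earlier.
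4. Present 2 seconds of 80 dB white noise, with silent trials mixed in.
5. Choose the peak window and trial spacing from anaesthetised pilot traces, since awake timings may miss the late peak.
6. Average the trials and calculate 100 × (peak diameter − baseline diameter) / baseline diameter. Report baseline diameter, onset time and peak time too.

The chlorprothixene evidence is thin, and results differ between labs, so confirm in your own pilot that control dilation clearly exceeds silent-trial fluctuations. Pilot the diabetic mice as well. Wide resting vessels with weak responses suggest too much isoflurane, whereas unusually still vessels with intact calcium signals suggest vascular drug suppression.

Even 1% isoflurane dampens neuronal cell body responses and loosens their link to blood volume, so your conclusion will apply to anaesthetised mice. A question about normal coupling would justify borrowing an awake rig.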